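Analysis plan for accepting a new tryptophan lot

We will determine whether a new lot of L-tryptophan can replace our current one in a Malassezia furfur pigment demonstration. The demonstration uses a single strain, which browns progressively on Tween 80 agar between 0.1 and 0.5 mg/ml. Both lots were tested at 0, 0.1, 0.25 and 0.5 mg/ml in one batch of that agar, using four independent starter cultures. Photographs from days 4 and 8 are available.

We will compare the lots directly on the existing plates. Tween 80 agar can misrepresent production when different isolates are compared, because some capable strains pigment poorly on it. Such a screen would need peptone-free mDixon or a sulfate-containing minimal medium, followed by a retest of pale isolates. Our experiment uses one strain that responds to dose on this agar, and only the tryptophan lot differs. No additional medium is required.

Before opening the images, we will fix the largest difference in darkness acceptable for the demonstration. An analyst unaware of lot identity will measure colonies and adjacent agar, subtracting the matching tryptophan-free value. The primary comparison will use the highest dose and latest day at which the current lot has not saturated.

For each starter culture, we will subtract the current lot's value from the new lot's. We will report the mean paired difference and its 95% confidence interval, accepting the lot if that interval lies within our margin and growth looks comparable. The conclusion will apply to this strain and medium.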